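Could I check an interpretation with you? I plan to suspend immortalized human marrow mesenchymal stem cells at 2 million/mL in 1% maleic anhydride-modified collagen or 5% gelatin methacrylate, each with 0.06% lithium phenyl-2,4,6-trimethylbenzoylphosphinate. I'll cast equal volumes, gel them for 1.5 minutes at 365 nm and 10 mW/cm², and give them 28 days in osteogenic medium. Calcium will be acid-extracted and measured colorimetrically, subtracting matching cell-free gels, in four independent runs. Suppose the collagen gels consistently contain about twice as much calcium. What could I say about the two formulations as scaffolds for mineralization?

I first wonder what maleic anhydride does besides adding crosslinkable double bonds. It converts lysine amines into groups ending in carboxylates, which can bind calcium and help nucleate mineral. Roughly, 1% collagen gains at most 3 mM carboxylate, enough to hold about 6 µg of calcium per 100 µL of gel. That is small beside the tens to hundreds of micrograms I'd expect from good mineralization, and 5% gelatin carries more carboxylates overall. Your matching blanks also subtract binding and spontaneous precipitation, provided they receive the same medium changes. Better nucleation of phosphate released by cells would survive subtraction, but I'd count that as a real scaffold property.

Next I consider whether curing harms cells unequally. The initiator is about 2 mM and the light dose is 0.9 J/cm², both mild and identical between gels. Maleyl groups react more sluggishly than methacryloyl groups, so radical exposure needn't be identical, but a twofold survival difference seems unlikely. The lithium could stimulate Wnt signalling, but it is equal in both and washes out with the first medium changes.

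Finally, the protein is also something cells pull on and digest. The dilute collagen may contract more, which would inflate calcium per final wet weight or volume. You cast equal volumes with equal cell numbers, though, so total calcium per gel avoids that distortion, and thorough acid extraction should dissolve the mineral from either matrix. Any extra deposition caused by compaction is part of how the formulation performs.

I'd therefore say that the 1% modified collagen supports about twice as much cell-dependent calcium deposition per construct as 5% gelatin methacrylate, making it the better mineralization scaffold for this line under these 28-day conditions. That compares whole formulations, which differ in concentration, charge and mechanics. Claiming more differentiation per cell, or more bone-like mineral, would need DNA content, osteogenic markers or mineral characterization.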